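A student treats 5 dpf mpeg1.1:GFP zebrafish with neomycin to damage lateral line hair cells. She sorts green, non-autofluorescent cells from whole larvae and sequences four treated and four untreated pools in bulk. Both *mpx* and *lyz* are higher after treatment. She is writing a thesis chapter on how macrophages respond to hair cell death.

**1. Has she shown that macrophages induce these genes?**

No. Two neutrophil markers rising together suggest a changed mixture. At this age, the sort already contains neutrophils, metaphocytes, and NK-like and dendritic-like cells, which express *mpeg1.1* themselves. Removing autofluorescent events leaves them in place.

**2. Could a small admixture matter?**

Yes. Measured expression is (1 − f)M + fC, with f the other cells' RNA share, C their expression and M that of macrophages. Suppose C is 100 times M. Raising f from 1% to 5% triples the signal without any regulation.

**3. What would support a claim about macrophages?**

She needs a second criterion for identity. She can sort cells carrying both GFP and red *mfap4*, excluding neutrophils with a third color. That combination needs validation in her fish: qPCR should show markers of every unwanted population falling relative to total GFP cells, and single-cell sequencing can count what remains. Alternatively, she can sequence single cells throughout, identify macrophages by multiple markers, and sum their counts within each biological replicate before testing.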